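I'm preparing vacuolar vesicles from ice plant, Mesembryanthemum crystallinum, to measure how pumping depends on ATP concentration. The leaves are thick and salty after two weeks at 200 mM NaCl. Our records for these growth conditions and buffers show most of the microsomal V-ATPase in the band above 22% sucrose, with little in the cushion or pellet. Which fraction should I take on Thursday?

Some succulent halophytes need a deeper harvest: Salicornia bigelovii shoot tonoplast has an estimated density of 1.11–1.13 g/mL and would mostly sink through 22% sucrose. Your records, however, already account for the whole tube and place the tonoplast on top under these conditions. Take your usual upper band. Keep the buffers unchanged, spin for about two hours at 100,000 × g in the cold, and wash the collected vesicles in ordinary resuspension buffer. After the routine check for bafilomycin-sensitive quenching and its reversal by ammonium, run your ATP series.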